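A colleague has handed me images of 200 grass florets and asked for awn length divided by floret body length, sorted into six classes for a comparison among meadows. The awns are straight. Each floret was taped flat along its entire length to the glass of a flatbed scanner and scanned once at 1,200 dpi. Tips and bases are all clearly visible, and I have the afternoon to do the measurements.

Is one image apiece enough? It would worry me if these were photographs of standing plants, where an awn could lean toward the camera unnoticed, look short and fall into a lower class. I would then want several views to find the most perpendicular one.

These florets were taped flat to the glass, however, so both lengths already lie in the image plane. Extra views would recover nothing. I will measure each scan once, divide awn length by body length, and report all six classes by meadow as requested.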